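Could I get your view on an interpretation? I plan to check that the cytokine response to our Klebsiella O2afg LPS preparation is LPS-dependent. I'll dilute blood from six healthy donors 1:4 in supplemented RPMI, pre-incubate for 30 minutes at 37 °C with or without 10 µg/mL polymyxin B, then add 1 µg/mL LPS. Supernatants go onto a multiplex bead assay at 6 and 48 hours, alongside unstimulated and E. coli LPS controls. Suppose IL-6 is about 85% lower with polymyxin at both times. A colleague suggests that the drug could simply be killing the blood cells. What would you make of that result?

Your colleague's idea deserves a look, because polymyxin B is a membrane-active cationic peptide and is present on only one side of the comparison. Any harm it did would not cancel in the ratio. The E. coli control can't settle this either, since both neutralization and toxicity would lower its response.

To explain your result, though, the drug would have to disable most of the responding monocytes within the first few hours. Polymyxin strongly prefers lipid A to cholesterol-rich mammalian membranes, and 10 µg/mL is a customary neutralizing concentration, well below those that usually cause substantial leukocyte death. Plasma protein binding lowers the free concentration further. Slow toxicity might contribute a little by 48 hours, but it would not explain an equally large reduction at 6 hours.

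The other asymmetry is that polymyxin could alter cytokine release or measurement without killing anything. It can have modest direct effects on monocytes, including stimulation, but an 85% suppression through that route or through bead interference is implausible at this dose. Neutralization, by contrast, readily accounts for it. You have roughly 7 µM drug against perhaps 0.05 to 0.2 µM smooth LPS, and the drug binds the lipid A and inner core region, so the O2afg side chain should be little obstacle.

I would read the result as showing that the IL-6 response is predominantly LPS-dependent, with cell killing an unlikely explanation. The remaining 15% need not indicate a contaminant, because 1 µg/mL is a saturating stimulus and a small unneutralized fraction can still elicit IL-6. Your plan is sound as it stands. If your colleague wants direct reassurance, a monocyte viability stain or an LPS-free stimulus such as R848, with and without polymyxin, should show the cells largely unaffected.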